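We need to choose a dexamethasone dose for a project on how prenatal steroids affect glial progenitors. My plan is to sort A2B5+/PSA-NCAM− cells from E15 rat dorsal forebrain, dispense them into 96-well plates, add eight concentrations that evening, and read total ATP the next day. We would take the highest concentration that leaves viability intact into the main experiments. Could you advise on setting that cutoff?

Put the cells through a week of selective growth before you dose them. Close to 80% of this fresh isolate will be postmitotic neurons, which no refinement of A2B5/PSA-NCAM sorting can exclude. Total ATP would largely track their survival and could conceal serious harm to the progenitors.

1. Establish the sorted cells on fibronectin/laminin at 37°C, using DMEM/F12, N2-type supplements and 10 ng/mL bFGF without serum. PDGF-AA cannot stand in for bFGF, as you would retain neurons and lose progenitors.
2. Replate twice over about seven days, removing nonadherent cells. The neurons drop out because they adhere and survive less well.
3. Test a companion well for βIII-tubulin, aiming for no stained cells in 300. Support for the procedure is still thin, so check every batch.
4. Run the dilution series on cultures of equal age and passage, normalize to vehicle, and apply a viability margin chosen beforehand.

The dose you obtain applies to expanded progenitors, so prepare cells identically for the main project.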